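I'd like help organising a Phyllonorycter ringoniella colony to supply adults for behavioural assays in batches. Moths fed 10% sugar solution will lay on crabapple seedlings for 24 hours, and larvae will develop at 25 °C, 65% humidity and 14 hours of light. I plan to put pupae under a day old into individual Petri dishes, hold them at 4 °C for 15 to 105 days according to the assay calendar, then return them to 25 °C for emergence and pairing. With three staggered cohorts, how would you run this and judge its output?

My first thought is that this leafminer overwinters as a pupa, which makes refrigeration look natural. But months of cold storage rely on diapause, with its suppressed metabolism, protected reserves and cold hardiness. That state is induced by short days during larval life. At 25 °C with 14 hours of light, I expect mostly directly developing pupae, and chilling them afterwards will not supply that preparation.

These pupae would enter 4 °C just as extensive tissue remodelling begins. Development would nearly stop while chilling injury accumulated. A couple of weeks may be tolerable, but 105 days is many times their normal pupal period of roughly a week. I expect falling emergence, more crumpled wings and poorer mating as storage lengthens, enough to undermine the later batches. Even normal-looking survivors could behave differently, confounding storage time with assay date. The exact limit needs a test.

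I also worry about drying, because a tiny pupa removed from its mine loses its humid shelter. That could matter over months, but keeping the dishes in a humidified box without condensation should largely control it.

I would therefore supply the assays mainly by staggering egg laying, provisionally limiting refrigeration to about 15 days. From each of the three cohorts, I would allocate pupae to an unchilled control and to 15, 30, 45, 60, 75 and 105 days, also comparing fresh pupae with ones two or three days old. I would judge output as normally winged, flying, responsive adults per pupa stored, then check mating, fecundity and egg hatch at a fixed adult age. I would extend storage only where performance stays close to controls. For a reserve lasting months, I would rear a separate batch under short days and cooler conditions, confirm diapause, and validate its adults after chilling.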